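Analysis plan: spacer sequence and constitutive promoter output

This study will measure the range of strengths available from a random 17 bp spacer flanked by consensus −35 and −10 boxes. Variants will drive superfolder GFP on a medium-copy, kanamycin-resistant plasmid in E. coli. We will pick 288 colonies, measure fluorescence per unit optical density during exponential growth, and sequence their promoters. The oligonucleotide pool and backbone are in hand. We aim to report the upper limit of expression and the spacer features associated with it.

Near-optimal promoters can lose most variants before colonies appear, while the remainder still give a plausible distribution. We will therefore test recovery before interpreting fluorescence. Evidence for such loss is confined to one host, vector and reporter, so we will measure its extent here.

1. **Controls.** We will also build a low-activity library with 15 bp spacers and a promoterless library carrying the random region without boxes. Each library will be assembled three times with matched DNA amounts and competent cells.

2. **Yield.** Survival will be estimated as main library colonies divided by control colonies, separately for each control. A deficit larger than the variation among assemblies will suggest selection.

3. **Composition.** We will sequence 48 random clones per library. Motif frequencies will be compared with the promoterless library, to account for synthesis bias, and with 1/4^k for k specified bases at a fixed position. A contrast of bright and dim clones would miss a motif that both needed to survive.

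4. **Translation.** We will rebuild the library with a weaker ribosome binding site, recloning our best promoter as the reference. Stronger promoters appearing only in this version will indicate that protein burden was limiting. An unchanged ceiling will not establish a true maximum, because transcription or the transcript may be harmful.

5. **Motifs.** Each enriched motif will be fixed in an otherwise random library and its effect on output measured. We will not assume that it increases strength. Even the extended −10 motif, which helps poor promoters, may dampen those with consensus boxes.

Steps 2 and 3 will determine reporting. If both match the controls, we will use ordinary sampling statistics. If they show selection, we will report the highest value as the strongest recoverable in this construct, a lower bound on the true maximum, and will not screen additional colonies. We may then try repressing transcription until measurement, accepting this unproven remedy only if yield and composition approach control values.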